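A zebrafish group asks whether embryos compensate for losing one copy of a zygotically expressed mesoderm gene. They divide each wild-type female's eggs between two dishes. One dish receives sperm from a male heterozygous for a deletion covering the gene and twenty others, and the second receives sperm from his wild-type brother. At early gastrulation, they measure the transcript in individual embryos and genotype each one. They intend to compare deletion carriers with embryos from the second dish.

The eggs in both dishes came from the same wild-type females, and the deletion arrived only in sperm.

**1. When can a large deletion give a misleading compensation estimate through the egg?**

This can happen when the mother carries it. Her reduced dose of many genes may alter the egg and lift even zygotic expression, making incomplete compensation appear complete against controls from normal mothers.

**2. Does the group need to change its comparison?**

It does not. No mother carried the deletion, and splitting each clutch gave both groups the same maternal supplies. The planned comparison is appropriate, and no further cross is needed to remove a maternal bias.

**3. How should they calculate the answer?**

Using embryos of matching stage, they should divide the carriers' mean signal by the controls' mean signal to obtain R. The share of lost expression regained is 2R − 1, which is zero at R = 0.5 and complete at R = 1. They can bootstrap embryos within clutches for an interval and check that the clutches give consistent answers.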